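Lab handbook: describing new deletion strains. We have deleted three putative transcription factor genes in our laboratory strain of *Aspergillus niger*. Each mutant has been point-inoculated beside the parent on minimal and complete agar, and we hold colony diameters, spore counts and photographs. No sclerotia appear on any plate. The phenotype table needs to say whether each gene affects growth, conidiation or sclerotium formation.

The usual approach is to read sclerotia from the growth plates, but the parent makes essentially none there, so defective mutants look normal. Scoring this trait takes separate plates.

1. Pour malt extract agar with 1% (v/v) Triton X-100 (10 mL per litre), which induces sclerotia. Do not substitute minimal or complete medium, because induction fails on both.
2. Pour matching detergent-free plates to reveal mutants that need no induction.
3. Spread 25–100 conidia per 9 cm plate so that colonies arise from single spores. Fewer colonies make counting easier.
4. Incubate at 30°C with consistent lighting. Inspect colony margins under a stereomicroscope on day 6, and again on day 14 to distinguish delay from absence.
5. Divide the sclerotia on well-separated colonies by the number of those colonies. Record colony size too, because detergent sensitivity can mimic a developmental defect.
6. Include the parent on the same batch in about three independent runs, because induction varies. Trust a zero only if the parent responded and the mutant grew adequately.

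Report the result as Triton-induced sclerotium formation.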